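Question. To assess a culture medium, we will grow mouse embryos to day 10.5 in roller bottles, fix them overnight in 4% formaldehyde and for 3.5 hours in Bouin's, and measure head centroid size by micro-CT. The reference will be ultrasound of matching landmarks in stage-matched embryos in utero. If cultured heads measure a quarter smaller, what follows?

Model answer. Only one group is chemically processed before measurement. Preservation can alter soft material so consistently that the change passes for biology. Muscle embedded in certain resins, for instance, still gives X-ray peaks, but at reduced filament spacings. Here, fixation could supply the entire deficit, wrongly condemning the medium.

Bouin's can remove 26–27% of linear head size, beyond the customary 10–20% allowance, so provisionally divide the cultured values by 0.735. Since laboratories report mixed results, check that factor by photographing the same submerged embryos fresh, fixed and after scanning. Formaldehyde–glutaraldehyde mixtures lose only about 2–8%, but may still deform during scanning in air, so a repeat using them should also compare each head with its fresh shape.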